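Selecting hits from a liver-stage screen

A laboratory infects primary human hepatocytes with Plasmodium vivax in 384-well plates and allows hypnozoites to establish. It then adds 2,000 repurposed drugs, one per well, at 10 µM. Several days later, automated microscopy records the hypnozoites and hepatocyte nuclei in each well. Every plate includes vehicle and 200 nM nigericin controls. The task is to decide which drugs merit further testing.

Sort the wells by host health before judging parasite numbers. The count reflects clearance of damaged hypnozoites, which appears to require functioning hepatocytes. As the dose rises, counts can fall and then return toward vehicle levels when toxicity begins. Choosing only low counts therefore loses selective drugs that were tested at too high a dose.

Express inhibition as 100 × (vehicle − test)/(vehicle − nigericin), and advance nontoxic drugs above about 75%. Also advance every drug causing roughly 20% or greater nuclei loss, including those with no inhibition. When capacity is limited, try these first at 1 and 0.1 µM. Most will be nonselective.

Confirm in duplicate over about twelve threefold dilutions from 50 µM, recounting nuclei and noting the concentration that causes 20% loss. Plot all points, but omit those showing both toxicity and rebound from the sigmoid fit. A true hit inhibits reproducibly at doses that spare the nuclei.

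The mechanism is unproven and the evidence comes from one platform, so each laboratory should verify that its rebounds track host damage.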